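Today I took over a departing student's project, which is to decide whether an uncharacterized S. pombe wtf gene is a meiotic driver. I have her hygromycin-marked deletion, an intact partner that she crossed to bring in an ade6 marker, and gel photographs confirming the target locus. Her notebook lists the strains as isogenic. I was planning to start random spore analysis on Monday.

Spore counts reflect every antidote segregating in a cross, whichever locus makes it. Her strain construction could have let gene conversion rewrite a paralog to match my gene, so a count near 50% might mean either no drive or rescued spores.

Monday's job is therefore PCR. I will choose the paralogs nearest to my gene's poison in protein sequence, antidote-only ones first, and amplify them and the target from both tubes using unique flanking primers. I want complete Sanger reads, since her gels cannot show substitutions. Aligning these against the reference, each other and my gene should expose borrowed tracts or changed repeats.

A suspect would mean deleting it from both parents and running the cross both ways. The clean cross gives the killed fraction, k = 2 − 1/T, where T is transmission. An unlinked, fully effective suppressor in one parent should then give T = 1/(2 − k/2), and one in both should give 50%.

If I still see nothing, I will test one integrated copy in a divergent isolate beside an empty-vector control.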